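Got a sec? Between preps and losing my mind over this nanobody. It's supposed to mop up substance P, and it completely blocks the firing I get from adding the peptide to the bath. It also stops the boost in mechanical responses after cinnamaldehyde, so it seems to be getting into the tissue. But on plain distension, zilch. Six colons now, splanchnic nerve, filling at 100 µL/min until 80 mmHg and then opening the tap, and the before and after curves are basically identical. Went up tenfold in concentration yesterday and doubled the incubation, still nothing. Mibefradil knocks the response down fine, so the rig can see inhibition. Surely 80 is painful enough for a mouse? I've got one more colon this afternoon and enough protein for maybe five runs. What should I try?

My bet is that your nanobody works and your ramp is too brief. Yes, 80 mmHg is noxious for a mouse, but at 100 µL/min you get there in under two minutes, probably too soon to release much substance P. Cinnamaldehyde recruits the peptide for you, which fits your result. I wouldn't spend more protein on that ramp.

Try prolonged, high-pressure distension, where substance P can contribute roughly a third of the response:

1. Add atropine and nifedipine (10 µM each) and slow the pump to 1 mL/h (about 17 µL/min).
2. Run two reference ramps to 40 mmHg and check they agree. Keeping them mild should limit early peptide release.
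3. Pretreat for 20 to 30 minutes and keep the treatment on throughout.
4. Run one ramp to 120 mmHg at the same rate, aiming for about ten minutes.
5. Express firing above rest as a percentage of the second reference ramp's peak increase. Compare curves and areas between separate treated and vehicle colons, checking that compliance is unchanged.

This afternoon, run vehicle to time the ramp, adjust the rate if needed, then fix it. The protocol isn't widely validated, and pressure may matter as much as duration, so next test 10 µM aprepitant against vehicle in a few colons. Finish with bath substance P to confirm the block.

If aprepitant reduces firing, put your five runs into this protocol at your original concentration. Recirculating a small oxygenated volume with 0.1% BSA will stretch your supply. If only the nanobody fails, suspect that it can't catch peptide quickly enough near its release sites.

If aprepitant does nothing, a nanobody negative would tell you little, though NK2 or NK3 could still contribute. Try rapid steps to 80 mmHg from a raised reservoir, held for 60 seconds every ten minutes, looking at late firing and afterdischarge. Unless those look promising, put the five runs into sensitisation. Give the nanobody after sensitisation is established, ideally in colitis tissue and against an irrelevant nanobody, to see whether it reverses it.

Blocking hypersensitivity while sparing responses to brief distension is just what you'd want from an analgesic, so those six colons belong in the paper.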